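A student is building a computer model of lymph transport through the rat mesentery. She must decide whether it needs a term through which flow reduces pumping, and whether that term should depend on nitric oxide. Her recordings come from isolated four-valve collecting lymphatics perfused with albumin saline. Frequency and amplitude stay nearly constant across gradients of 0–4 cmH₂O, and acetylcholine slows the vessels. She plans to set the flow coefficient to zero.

Do these recordings justify a zero coefficient?

No. Healthy segments this long rarely respond at these gradients, probably because their resistance limits shear.

What should she record instead?

She should use two-valve segments, most of which slow unaided. Adding 1 mM luminal L-arginine usually makes long segments respond, but fitting those enhanced responses could overstate the native coefficient.

How should she establish the nitric oxide dependence?

She should test separate, unsupplemented two-valve vessels before and after 20–30 minutes in 100 µM L-NAME. Added arginine often overcomes this blocker, falsely suggesting independence.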